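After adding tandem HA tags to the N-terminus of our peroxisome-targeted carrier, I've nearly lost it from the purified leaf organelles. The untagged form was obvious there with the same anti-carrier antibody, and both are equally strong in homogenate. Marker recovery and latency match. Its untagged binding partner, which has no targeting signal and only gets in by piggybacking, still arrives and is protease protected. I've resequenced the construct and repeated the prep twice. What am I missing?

Most likely the carrier still gets in and delivers its partner, but doesn't persist there. HA-tagged proteins can carry cargo into plant peroxisomes efficiently yet be barely detectable in the purified organelles, while remaining abundant in homogenate. Tandem tags may make this worse. Degradation or export after entry could explain it, though the mechanism and how widely it applies are uncertain. Matching markers and latency argue against general leakage but don't exclude selective loss. Simple tag clipping wouldn't explain it unless your antibody mainly recognises the removed end.

Judge import by the protected partner, and keep the line if delivery holds up. Include a partner-only line and, ideally, tagged carrier without its targeting signal, since the partner could be entering with an endogenous relative. To see the residual carrier, load much more organelle protein than you do for the marker, report both amounts, and test protease protection with and without Triton.

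The next possibility is reduced import, since a carrier in excess could deliver plenty of partner with only a small fraction entering. Tandem HA could interfere directly with an N-terminal PTS2, or change folding or assembly so that a C-terminal PTS1 is less accessible.

To trace the carrier, I'd fractionate tagged and untagged lines together and blot equal proportions of homogenate, first pellet, supernatant, crude organelles and purified peroxisomes. Probe for carrier, partner, catalase and a cytosolic marker, using a dilution series because the partner may have dropped more than you think. Carrier in the supernatant well beyond the catalase leakage fits either poor import or export, while carrier in the first pellet suggests aggregation. If the fractions don't add up to the input, suspect proteolysis and try a faster prep with broader inhibitors. Immunofluorescence on fixed leaf cells will show where it sits before you break anything.

If you need more tagged carrier inside, try a single HA on a flexible linker or a different small tag. Put it at the C-terminus for a PTS2 carrier, and at the N-terminus or in an exposed loop for a PTS1 carrier. Meanwhile, the untagged carrier and your antibody remain the most trustworthy way to show localisation.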